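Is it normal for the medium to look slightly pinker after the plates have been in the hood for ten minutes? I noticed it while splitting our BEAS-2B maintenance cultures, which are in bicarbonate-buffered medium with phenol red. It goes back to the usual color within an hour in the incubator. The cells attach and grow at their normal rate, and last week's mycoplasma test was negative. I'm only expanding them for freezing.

Yes, that is normal. Bicarbonate-buffered medium loses CO2 in room air, so the pH rises a little and the phenol red turns pinker. Back in the incubator, CO2 dissolves again and the color returns, just as you describe. It happens faster in plates than in capped flasks because the medium is shallow and the lids are loose.

With normal attachment and growth, ten minutes of this is no concern, and you can carry on expanding without changing the medium or adding HEPES. If you have a large batch to split, just take out a few plates at a time and keep the medium bottle capped between uses. The color would only deserve attention if it stayed pink or purple after several hours in the incubator, in which case you would check the CO2 supply.

For the freeze, harvest while the cells are still actively growing, at about 70 to 80% confluence, since BEAS-2B cells can undergo squamous differentiation if left confluent.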